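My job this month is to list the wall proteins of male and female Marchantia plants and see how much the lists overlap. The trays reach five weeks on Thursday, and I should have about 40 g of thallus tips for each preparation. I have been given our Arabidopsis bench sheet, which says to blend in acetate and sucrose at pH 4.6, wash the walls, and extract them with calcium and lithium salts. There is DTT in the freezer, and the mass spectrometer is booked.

I need to order tris(2-carboxyethyl)phosphine (TCEP) before Thursday. Thalli this old can brown severely in acid with DTT as the only reductant, even though their total phenolics are unremarkable. The oxidized material can stick to proteins, and a gel filtration step would leave it in my sample. TCEP works in acid, so I will put it in at 10 mM, together with 20 mM DTT and 1% polyvinylpolypyrrolidone, and restore pH 4.6 before switching on the blender. One practice batch will show whether I get light brown extracts and clean bands.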